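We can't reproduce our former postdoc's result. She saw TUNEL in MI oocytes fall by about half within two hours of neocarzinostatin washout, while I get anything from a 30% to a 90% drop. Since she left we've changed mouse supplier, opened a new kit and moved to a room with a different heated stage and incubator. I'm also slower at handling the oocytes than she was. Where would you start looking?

I'd start with the neocarzinostatin pulse and your timing. Your range includes her 50%, so the effect may well be there, with too much variation between runs. Check your raw intensities first. Variable time-zero values point to dosing or staining, while steady starting values with variable endpoints point to recovery conditions.

1. Standardise the pulse and handling. Neocarzinostatin is sensitive to light and loses activity in warm medium, so store it as the supplier directs and dilute it immediately before use. Repair also continues while you wash, so a delayed baseline changes the percentage. Work in staggered batches of 10 to 15, use three washes, and fix at set times after removal from the drug.

2. Check the stage and incubator. Cooling slows repair and disrupts the spindle. Put a fine probe in a dummy drop under oil and aim for 37°C there, whatever the display says. Verify the CO2, equilibrate culture dishes overnight, and use M2 on the bench.

3. Test the kit and measurement. Stain both time points together with fresh reaction mix, include DNase and no-enzyme controls, and keep imaging settings fixed. Compare lots if any old kit remains. Reanalysing her raw images will show whether you subtract background differently.

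4. Consider the mice last, since a supplier change is more likely to shift the average than scatter it. Match her substrain, age and priming, and select oocytes that underwent germinal vesicle breakdown within the same hour.

For the next run, pool oocytes from several mice and split them into two replicate sets, each with untreated, time-zero and two-hour groups of about 20. Have a quick colleague handle one set, using the same drug dilution, and stain everything together. Disagreement implicates handling, whereas agreement within days but not between them points to the drug, staining or animals.

If three controlled runs still scatter, cross-check with neutral comets and compare mice from the old supplier. Look up her individual experiments too, as “about half” may have averaged a similar spread.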